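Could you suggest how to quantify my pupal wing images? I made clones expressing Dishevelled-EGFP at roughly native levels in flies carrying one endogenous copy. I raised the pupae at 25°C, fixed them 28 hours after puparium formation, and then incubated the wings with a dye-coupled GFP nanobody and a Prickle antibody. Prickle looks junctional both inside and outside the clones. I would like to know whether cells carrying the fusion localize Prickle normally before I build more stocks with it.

Most people would start by comparing the clones with surrounding tissue at that one age, and that is the right analysis for your wings.

It becomes unreliable when a nanobody expressed in living cells abruptly hauls Dishevelled away from junctions. That can dislodge Prickle despite an untagged copy, briefly and even outside the clone. Your nanobody was added after fixation, so it simply labels protein that was already crosslinked in place. You have no removal event whose spread or recovery needs following.

Outline the cell borders, subtract background, and measure junctional and cytoplasmic Prickle with identical imaging settings. Score the strength and direction of its asymmetry as well. Choose clone and non-clone areas from comparable parts of the same wing, and leave out the shared boundary, whose signal belongs to both genotypes. Calculate one paired difference per wing and report the mean with its confidence interval. If that interval excludes any change large enough to matter to you, go ahead and build the stocks.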